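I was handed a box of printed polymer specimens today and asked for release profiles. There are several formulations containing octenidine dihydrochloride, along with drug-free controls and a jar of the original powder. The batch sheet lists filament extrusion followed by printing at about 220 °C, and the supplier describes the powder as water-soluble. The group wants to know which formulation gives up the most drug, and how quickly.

The supplier is describing what is in the jar, but I am measuring drug that has been through a hot nozzle. That can leave it sparingly soluble while still antimicrobial. In water, every formulation might look sealed shut, even one that would empty almost completely into surfactant. I need sink conditions for the heated material.

I will start by taking some powder through the extrusion conditions and then 220 °C for five minutes. Next I will mix 20 g Tween 20 with 980 g water and find how much heated drug dissolves in it at 37 °C. Support for this approach is thin, and the proposed loss of HCl is only an inference, so I will check water solubility before and after heating as well.

Then I need the measured drug content, M. Each weighed specimen gets 20 mL, increased if necessary to at least 3M divided by the heated drug's solubility. Parallel sets go into water and simulated wound fluid.

I will shake everything at 100 rpm and 37 °C, drawing 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours and topping up with warm medium. The media can absorb at my wavelength, 280 nm, so each needs its own standards and control-print blanks. If I use HPLC, I must confirm that heated and unheated drug give matching peaks.

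My released fraction is (CₙV + vΣCᵢ)/M: the latest concentration times vessel volume, plus sample volume times the summed earlier concentrations, all over content. Finally, I will extract the used specimens to balance the mass.

High release only in Tween would implicate the medium. Low release everywhere, with drug still recoverable, would implicate the polymer. Neither proves inactivity. My report should say that Tween may also wet the polymer and probably overstates wound delivery.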